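Hatch counts are meant to reveal whether a mutation in mother flies harms their embryos. When the inbred control stock also hatches badly, through a separate early failure, the counts match and the harm goes unnoticed.

Knockdowns are meant to reveal an enzyme's job. HepG2 cancer cells scarcely express NSD1, so targeting it there can falsely suggest redundancy. Both negatives arise from an unchecked property of the stock.

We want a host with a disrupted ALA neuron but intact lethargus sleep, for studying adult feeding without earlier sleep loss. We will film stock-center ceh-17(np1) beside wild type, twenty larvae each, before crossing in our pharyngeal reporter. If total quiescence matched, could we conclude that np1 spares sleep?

That negative would also rest on one stock's unexamined inheritance, with total quiescence concealing as much as a hatch count. The strain carries fln-2(ot611), and this or another variant masks its deficit. Our reporter cross could remove the mask, leaving short-sleeping animals that we had certified as normal. Conclude only that the tested strains had similar totals, and proceed as follows.

1. Genotype fln-2 in the mutant, control, reporter strain and crossing males.
2. Backcross to verified wild type, retaining np1 and removing ot611.
3. Record wild type, stock and outcrossed animals together, expecting reduced quiescence in the last.
4. Test whether longer motion bouts precede longer sleep bouts. This is impaired in both mutant backgrounds, so describe neither as sleeping normally.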